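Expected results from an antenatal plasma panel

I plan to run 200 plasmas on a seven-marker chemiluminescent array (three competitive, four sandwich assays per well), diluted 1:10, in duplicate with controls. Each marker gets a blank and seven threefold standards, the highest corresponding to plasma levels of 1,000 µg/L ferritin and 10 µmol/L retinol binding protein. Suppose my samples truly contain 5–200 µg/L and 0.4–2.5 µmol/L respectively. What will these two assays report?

Let's write out the standards first. Seven threefold levels make six steps, so each curve spans 729-fold. Ferritin runs from 1,000 down to about 1.4 µg/L, and retinol binding protein runs from 10 down to about 0.014 µmol/L. These are already plasma equivalents, so we compare our samples with them directly and don't apply the tenfold dilution again.

We might worry that one dilution cannot suit two proteins so different in abundance. But each spot has its own antibodies and curve, and a competitive format lets an abundant protein be measured alongside a scarce one. Our lowest ferritin, 5 µg/L, sits just above the second-lowest standard at 4.1, and our highest, 200, lies between the 111 and 333 standards. Retinol binding protein at 0.4–2.5 µmol/L falls between the 0.37 and 3.3 standards. To leave either curve, a sample would need to be over three times lower or at least four times higher than our stated extremes.

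Could the curve ends still mislead us? A sandwich assay can read falsely low with a great excess of antigen, but our highest ferritin is only a fifth of the top standard, so that is not a credible problem. At the bottom, background takes a larger share of the signal, and we should expect somewhat more scatter near 5 µg/L. It would take a threefold error to lift such a sample to the usual deficiency cutoff of 15 µg/L, well beyond ordinary duplicate variation.

So we expect both assays to report close to the true values, about 5–200 µg/L for ferritin and 0.4–2.5 µmol/L for retinol binding protein, with essentially all samples in range. Imprecision of roughly 10–15% would be unsurprising, perhaps a little more at the lowest ferritins. The single 1:10 dilution suits both.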